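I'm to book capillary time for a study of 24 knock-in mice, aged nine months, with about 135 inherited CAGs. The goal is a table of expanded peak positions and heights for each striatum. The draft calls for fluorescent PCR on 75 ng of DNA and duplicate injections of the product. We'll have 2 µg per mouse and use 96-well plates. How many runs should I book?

The arithmetic says 48, but the duplication begins only after amplification. Anything that happens before replicates part company is common to them, and never enters their scatter. I remember that membrane fusion assays can repeat nicely and still give another answer when the dyes are exchanged between vesicle populations. Repeating one arrangement can't show that.

My duplicates would similarly endorse whatever one PCR produced, and I'd tabulate accidents as features of a mouse. Expanded peaks move and change height between reactions even at 10,000 genomes, possibly because only a small fraction get copied. The evidence is narrow, so I need our own estimate of the spread.

I'll book a pilot of eight PCRs on each of three samples, plus some reinjections. Then I'll provisionally reserve 96 runs, for four independent PCRs per mouse, using 300 ng from each animal. I'll raise that number if (s/d)² exceeds four, where s is the pilot standard deviation and d the standard error we want. The table gets columns for each peak's spread and how many reactions contained it.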